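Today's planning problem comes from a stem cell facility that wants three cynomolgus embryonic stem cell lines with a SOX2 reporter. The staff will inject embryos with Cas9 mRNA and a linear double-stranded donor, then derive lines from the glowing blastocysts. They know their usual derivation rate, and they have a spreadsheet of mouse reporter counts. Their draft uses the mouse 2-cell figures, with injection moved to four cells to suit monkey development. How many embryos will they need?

A quick calculation from that spreadsheet would probably promise three lines from too few embryos. It takes the yield from the best stage in mice and assigns it to the worst of the three stages in monkeys. Waiting until two cells roughly doubles mouse knock-in. In cynomolgus embryos, waiting loses you much of your yield, and waiting until four cells loses more. Neither approaching genome activation nor injecting every blastomere rescues it, and we don't yet know why.

So your first and largest correction is to inject zygotes. Watch for two pronuclei, beginning around six hours after sperm injection, and then put in 1–3 pl. Use Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and donor at 100 ng/µl, with arms roughly 800 bases long.

Next, help the donor compete. Microhomology-mediated end joining can close the cut before your reporter goes in, and it depends on POLQ. Knock those transcripts down temporarily with CasRx mRNA at 100 ng/µl and three or four guides at 50 ng/µl apiece. You might get about half again as many positives, but don't spend that gain before you've measured it.

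To measure it, divide each of at least three collections between POLQ guides and control guides, and make your comparisons within collections. Check by quantitative RT-PCR that the transcript fell, and sequence both ends of the insertion. Divide positive blastocysts by all the embryos you injected, so the dead ones count too.

Now you can answer the facility. Call that yield y and the derivation rate d. For three lines on average, they need 3/(y × d) zygotes, plus a margin for bad luck.

Keep the forecast provisional. The evidence on stage is slim, so anyone who prefers later injection should test it beside zygotes. And since knockdown has had little genomic safety testing, with monkey experience ending at cultured embryos, examine the resulting lines carefully.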